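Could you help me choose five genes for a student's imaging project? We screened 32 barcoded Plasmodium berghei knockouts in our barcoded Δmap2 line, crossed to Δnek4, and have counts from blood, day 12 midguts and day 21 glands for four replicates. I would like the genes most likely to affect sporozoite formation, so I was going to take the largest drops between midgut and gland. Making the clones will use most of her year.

Test the female line before committing her year to that ranking. Δmap2 may itself disturb sporozoite development, so your strongest hits could depend on having both mutations.

1. Plot map2 reads/(map2 + all target reads) by stage and replicate. One background and one target barcode per mutant predicts 50%. With Δmap2, expect consistent halves in blood but lower, scattered values in both mosquito tissues.
2. If you see that, rescreen in Δhap2. The case for it rests on little evidence, so first check that a pilot stays near 50% through to glands.
3. Meanwhile, make a provisional list. Express each target as a fraction of target reads alone, and divide by its fraction in the matching blood meal. This prevents general inflation but leaves genetic interactions.
4. Favor genes that start above about 1%, persist in midguts and fall reproducibly in glands in the validated background. Oocysts can contain plenty of DNA without making sporozoites.
5. Confirm those five as clonal knockouts. Keep unchanged genes open, because the paternal allele may have covered their loss.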